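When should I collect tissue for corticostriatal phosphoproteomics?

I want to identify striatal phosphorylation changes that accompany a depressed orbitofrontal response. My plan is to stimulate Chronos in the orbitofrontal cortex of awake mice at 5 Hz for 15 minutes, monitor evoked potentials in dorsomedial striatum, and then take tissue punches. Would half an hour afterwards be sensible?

The timing is reasonable, but you'd probably be sampling tissue with little or no depression. In awake mice, single sessions of 5 Hz or theta-burst hardly shift this response, and the explanation is unsettled. Related protocols succeed in other pathways and labs report different outcomes, so verify your induction against time-matched animals getting nothing but test pulses.

Switch to 60 Hz for five minutes, twice, with 14 minutes between. That depresses the response strongly, although a synaptic origin is unproven. Collect at 30 minutes, and submit samples once the recordings confirm the group difference.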